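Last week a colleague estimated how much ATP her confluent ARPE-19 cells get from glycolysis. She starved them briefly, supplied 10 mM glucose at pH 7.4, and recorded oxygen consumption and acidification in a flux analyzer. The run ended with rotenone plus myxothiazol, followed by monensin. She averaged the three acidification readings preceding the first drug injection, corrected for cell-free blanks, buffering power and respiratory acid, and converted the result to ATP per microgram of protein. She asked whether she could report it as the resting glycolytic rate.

Report the rate as calculated. The usual corrections are the right ones for these readings, and the plate does not need repeating.

Extra controls are needed when acidification recorded after respiratory inhibitors and monensin is converted into a maximum capacity. Under those conditions, even cells without sugar can give an acid signal that survives the standard corrections, so identically treated sugar-free wells are used to judge the possible overstatement. Her run included those drugs, but all three acidification readings were taken before they went in. A background measured after the drugs does not apply to earlier rates, and subtracting one could make her estimate too low.

Her methods section can therefore give the ordinary calculation. Divide blank-corrected acidification by buffering power to obtain proton production. Subtract 0.95 times mitochondrial oxygen consumption, which is the portion that rotenone and myxothiazol abolish. Count one ATP for each remaining proton and divide by protein. This conversion assumes glucose as the fuel and negligible growth, both reasonable for her confluent cultures.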